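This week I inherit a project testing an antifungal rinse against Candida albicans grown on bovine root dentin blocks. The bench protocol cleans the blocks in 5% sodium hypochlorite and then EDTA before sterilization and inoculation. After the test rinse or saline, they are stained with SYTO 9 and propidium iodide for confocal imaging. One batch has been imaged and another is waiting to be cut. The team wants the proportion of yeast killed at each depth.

I must take the hypochlorite bath out before anyone prepares the next batch. Followed by EDTA, it can erode dentin enough that the tissue stains red without any microbes, most strongly at the exposed surface. A red/total depth profile would credit that to the antifungal. Having it in both groups doesn't make the proportions right, and it could obscure a real difference.

New blocks will be cut under saline, given sonically activated 17% EDTA, and washed in ultrapure water. A pilot will set the briefest exposure that opens the tubules.

Support for this effect is thin, and I don't know its size in our bovine material. To find out, I'll make yeast-free blocks by both cleaning routes, apply the rinse or saline, and scan them at the settings and depths used for inoculated blocks. At high magnification, I'll count only recognizable yeast cells and hyphae, ignoring matrix glow and tubule outlines. Yeast-free blocks should give counts near zero.

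The first batch is usable only if its matching blanks pass that test. Otherwise I'll flag it as confounded and measure killing by plating.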